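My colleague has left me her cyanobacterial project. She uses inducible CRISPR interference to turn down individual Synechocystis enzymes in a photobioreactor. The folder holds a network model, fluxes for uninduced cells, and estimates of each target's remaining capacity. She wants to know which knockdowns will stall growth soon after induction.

I should minimize the shift in metabolite turnover from the uninduced state. After making every reaction one-way by splitting, I'll total each internal metabolite's production, tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ. Then I'll cap the target, impose mass balance and bounds, minimize Σₘ|Δtₘ|, and inspect growth.

MOMA is tempting, but both its absolute and squared flux distances depend on each equation's arbitrary scale, whether enzymes are throttled or removed. Merely rewriting the model could turn growth into arrest. Turnover escapes this because enlarging a coefficient shrinks its flux by the same factor.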